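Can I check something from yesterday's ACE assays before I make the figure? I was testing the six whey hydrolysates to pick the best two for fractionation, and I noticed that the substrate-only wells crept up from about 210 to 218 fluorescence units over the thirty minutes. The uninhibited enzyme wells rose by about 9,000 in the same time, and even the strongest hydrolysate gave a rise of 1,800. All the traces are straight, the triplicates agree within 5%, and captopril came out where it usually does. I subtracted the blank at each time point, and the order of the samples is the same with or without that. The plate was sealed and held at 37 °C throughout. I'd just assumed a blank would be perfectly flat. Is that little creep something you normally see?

Yes, that is normal, and your data are fine to plot. Substrate-only wells often creep a little through slow spontaneous hydrolysis or slight instrument drift. Your 8 units amount to less than 0.1% of the uninhibited rise and about 0.4% of the rise with your strongest hydrolysate, far below the scatter between triplicates. Subtracting the blank at each time point has already dealt with it.

For the figure, I'd plot percentage inhibition from the blank-corrected slopes, showing the individual replicates with the mean and standard deviation, and captopril as the positive control. Give the hydrolysate concentration in the legend and say that rates were corrected for the substrate-only blank. Your strongest sample comes out at about 80% inhibition, so go ahead and take the best two into fractionation.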